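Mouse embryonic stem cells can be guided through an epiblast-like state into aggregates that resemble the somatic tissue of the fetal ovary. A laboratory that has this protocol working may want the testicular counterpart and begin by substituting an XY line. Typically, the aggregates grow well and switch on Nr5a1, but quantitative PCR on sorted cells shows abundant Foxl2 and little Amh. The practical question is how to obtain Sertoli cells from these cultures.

Strong Nr5a1 together with Foxl2 shows that gonadal induction has succeeded and the cells have taken the ovarian branch. A Y chromosome is insufficient in this medium, so the remedy is to inhibit WNT signaling after induction.

Leave the early steps intact, including CHIR99021, which drives Nr5a1 expression. On day 4 after aggregation, change to medium containing **20 μM IWR1, 20 ng/mL BMP4 and 2 ng/mL FGF9**. Use 10% KnockOut Serum Replacement from aggregation onward if possible, although 15% also works.

Embryology suggests removing BMP4, since it favors ovarian development. Here, however, it forms part of the gonadal induction medium. Functional Sertoli-like cells arise in its presence, and blocking it is untested. Extra FGF9 cannot replace WNT inhibition, and the customary 2 μM of IWR1 is a tenth of the established dose.

Harvest around day 8 and sort Nr5a1-high, Sox9-high, PDGFRα-negative cells, which should be nearly absent without IWR1. Confirm that Amh rises and Foxl2 falls. Stain for AMH and PAX8 as well, because Pax8-positive supporting-like cells also express Sox9.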